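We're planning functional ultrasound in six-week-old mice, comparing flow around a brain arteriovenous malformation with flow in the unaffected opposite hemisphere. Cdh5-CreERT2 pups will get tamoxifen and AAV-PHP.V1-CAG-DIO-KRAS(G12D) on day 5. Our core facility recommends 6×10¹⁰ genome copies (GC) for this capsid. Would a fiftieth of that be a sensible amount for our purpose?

Scaling down a delivery dose is customary, but a fiftieth still means dozens of malformations and early deaths, leaving little hope of an unaffected hemisphere. My own suspicion is that newborn endothelium is unusually vulnerable to mutant KRAS. Choose by lesion count: 3×10⁷ GC per pup gives about two, and the mice grow to adulthood. Try your lot in one or two litters, tracking deaths and surveying whole brains on day 42. Shift about threefold if necessary, and use the dose at which most mice survive with one to three lesions.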